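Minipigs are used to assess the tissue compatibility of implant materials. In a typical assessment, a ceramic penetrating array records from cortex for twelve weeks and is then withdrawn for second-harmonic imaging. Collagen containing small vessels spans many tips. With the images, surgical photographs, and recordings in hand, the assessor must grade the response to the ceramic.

Identify the tissue before blaming the material, because normal pia contains collagen and can cover the tips during withdrawal. Trace its vessels from the tip side, mirror the tracing, and align it with the implant site photographed before insertion. Matching branches indicate native pia, which is excluded from the fibrosis grade, although scar may coexist. The test is only lightly validated, so verify that misaligned overlays fit worse. Then inspect those electrodes' recordings. Large spikes continuing late support displacement at removal, whereas poor signals leave failed penetration possible.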